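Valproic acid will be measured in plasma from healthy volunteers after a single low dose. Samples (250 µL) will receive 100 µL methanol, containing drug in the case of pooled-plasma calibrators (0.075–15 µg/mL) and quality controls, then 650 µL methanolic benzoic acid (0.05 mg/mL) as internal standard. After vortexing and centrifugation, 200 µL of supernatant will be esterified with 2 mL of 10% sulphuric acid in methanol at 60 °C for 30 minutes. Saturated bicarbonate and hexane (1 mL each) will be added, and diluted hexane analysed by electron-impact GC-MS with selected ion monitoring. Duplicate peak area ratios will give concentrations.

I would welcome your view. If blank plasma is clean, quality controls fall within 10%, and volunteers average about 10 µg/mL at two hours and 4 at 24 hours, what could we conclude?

Following a valproate molecule through, I see it begin mostly bound to albumin. Three volumes of methanol release it, warm acid converts it to its methyl ester, and it moves into hexane. That ester is volatile, so tubes need caps, but there is no drying step to drive it off.

Could plasma make it behave differently from benzoic acid? The two needn't esterify or extract equally, but the calibrators are also plasma, with the same methanol content, so a consistent difference is built into the curve. A bias would require volunteers' plasma to differ substantially from the pool. After precipitation and a large dilution into acidic methanol, that is unlikely in healthy people, and the quality controls show that the chemistry is reproducible.

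I also consider a molecule that arrives as valproate glucuronide, which spiked controls lack. Acidic methanol could convert some to the same methyl ester. However, this metabolite is cleared into urine and circulates at a small fraction of the parent concentration, so I would expect a bias of roughly a few percent at most, too little to alter the picture.

I would accept the results as total plasma valproic acid, about 10 µg/mL at two hours and 4 µg/mL at 24 hours, both within the calibrated range. If absorption was largely complete by two hours, the fall implies a half-life of roughly 17 hours, which is plausible for healthy adults. A firm terminal half-life or exposure estimate would need more time points.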